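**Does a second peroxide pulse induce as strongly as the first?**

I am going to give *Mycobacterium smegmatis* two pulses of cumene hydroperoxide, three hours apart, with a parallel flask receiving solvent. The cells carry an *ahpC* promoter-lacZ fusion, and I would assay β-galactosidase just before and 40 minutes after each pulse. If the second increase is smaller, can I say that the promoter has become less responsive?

**Best answer**

Measure lacZ mRNA around each pulse and compare those increases. In your organism, this reporter's activity understates the mRNA response to cumene hydroperoxide, so a small enzyme increase cannot establish a weak promoter response.

Use at least three independent cultures for quantitative RT-PCR, with a treatment-stable reference and controls lacking reverse transcriptase. Calculate ΔCt as the lacZ threshold cycle minus the reference's. With near-perfect efficiency, each pulse's fold change is 2^(ΔCt before − ΔCt after). Confirm that the solvent flask stays level.

Activity can stand in only if it survives your exposure in an extract and also tracks lacZ mRNA closely in cells at those times.

**Follow-up:** Is the peroxide wrecking the enzyme? Would your advice change if it weren't?

**Reply:** That is one candidate. Plumbagin, hydrogen peroxide and ascorbate each lower its activity in *M. smegmatis* extracts. But slowed translation plus a pool of stable, older enzyme could also explain the shortfall, and the cause is unresolved. Measuring mRNA bypasses both possibilities, so collect RNA for both pulses.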